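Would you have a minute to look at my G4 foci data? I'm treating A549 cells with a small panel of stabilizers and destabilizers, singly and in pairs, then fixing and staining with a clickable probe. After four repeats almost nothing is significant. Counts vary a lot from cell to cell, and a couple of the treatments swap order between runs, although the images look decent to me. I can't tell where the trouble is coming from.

From your description, my best bet is that run-to-run staining variation is swamping modest effects. Wide cell-to-cell spread is normal for G4 foci, and similar treatments will swap order by chance. The quickest check is to plot each run's mean for every condition, joining points from the same run, and look at vehicle against your strongest stabilizer.

- If the lines are roughly parallel but at different heights, it's a batch effect. Analyse log-transformed run means with run as a blocking factor, or use a negative binomial mixed model on the counts. Your n is four, and testing every pair costs a lot of power, so compare only singles with vehicle and, for combinations, the stabilizer's rise over destabilizer alone with its rise over vehicle.
- If counts track background brightness, suspect spot detection. Overlay the detections on a few images and shift the threshold by 20% either way. If the ranking changes, detect spots relative to local background and cross-check with integrated intensity.
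- If counts track nuclear area or total DAPI, cell size and cycle are contributing. G4s rise in S phase and stabilizers can arrest cells, so use foci per area, split by DNA content, and score nucleus and cytoplasm separately.
- If even the strongest stabilizer doesn't beat vehicle within runs, suspect the stain or dosing. Check a no-probe control, use fresh compound aliquots and click reagents, and time any pre-extraction exactly.

The first three need only your existing data, so try them before staining again. For the next run, cut back to vehicle, pyridostatin (5 to 10 µM), one destabilizer and the pair. Use duplicate wells at matched density, one staining master mix and about 200 cells per condition, imaged as z-stacks in one session. Destabilizers are often easier to see against a stabilizer, since baseline counts leave little room to fall. If yours is PhpC, check its own baseline, since it can raise azMultiTASQ counts in pre-extracted cells, mainly in the cytoplasm, and hide suppression in the pair.

If pyridostatin then separates cleanly and the rest don't, their effects are probably small at those doses. If it still doesn't, compare with BG4 antibody staining before returning to the full panel.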